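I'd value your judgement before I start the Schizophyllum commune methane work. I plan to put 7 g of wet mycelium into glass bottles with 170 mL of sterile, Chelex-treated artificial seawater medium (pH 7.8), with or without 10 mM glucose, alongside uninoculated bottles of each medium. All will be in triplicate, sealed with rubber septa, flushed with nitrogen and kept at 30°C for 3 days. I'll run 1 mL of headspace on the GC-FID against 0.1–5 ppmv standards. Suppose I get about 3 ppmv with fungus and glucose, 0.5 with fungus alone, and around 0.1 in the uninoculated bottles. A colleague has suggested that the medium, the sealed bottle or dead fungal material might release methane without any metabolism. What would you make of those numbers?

Converting the readings to amounts makes the possible sources easier to compare. Assuming roughly 100 mL of headspace, or 4 mmol of gas, the three readings represent about 12, 2 and 0.4 nmol of methane. Only a few percent more will be dissolved. The 1.7 mmol of glucose supplied vastly exceeds what this methane requires.

Release from the medium, glass or septa is measured directly by the uninoculated bottles. It would need to be about thirty times larger to explain the highest reading. Air carryover is similarly inadequate: air contains about 2 ppmv, so even complete replacement of the nitrogen could not give 3 ppmv, and the water in 7 g of mycelium would carry only roughly 0.02 nmol.

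Dead fungal material is the fairer objection, because those blanks contain no biomass. However, both inoculated treatments contain the same amount, so passive release should be similar in each. Assigning all the fungus-only signal to it still leaves about 10 nmol unexplained. Glucose would have to accelerate abiotic release about sevenfold, which is unlikely at 30°C in a nitrogen-flushed, metal-depleted medium where the known iron and peroxide chemistry is disfavoured. Feeding metabolism is a much simpler explanation for its effect.

These numbers therefore support glucose-stimulated methane formation associated with living mycelium, assuming the culture is pure. The net signal is about 2.9 ppmv with glucose and 0.4 without, with the former corresponding to roughly 1.7 nmol per gram wet weight over three days at the assumed headspace. The blanks sit at the bottom of the calibration range, but their imprecision hardly affects this conclusion. Killed mycelium with glucose would answer the colleague directly and should read far below the live culture. The data would not yet distinguish an enzyme that makes methane from chemistry driven by metabolism.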